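Three lipid tails on a protein designed to carry one: that, I read, is what generous reduction can do when nanobodies, small binding proteins, are coupled to highly reactive vesicles. The treatment frees the intended attachment point, but probably breaks an internal bond as well.

I also read that using extra beads to capture transfer RNA can weaken its mass spectrometry signal. The digestion done on the beads is possibly impeded, or its product trapped. I see no common mechanism, only two helpful things that turn harmful in excess.

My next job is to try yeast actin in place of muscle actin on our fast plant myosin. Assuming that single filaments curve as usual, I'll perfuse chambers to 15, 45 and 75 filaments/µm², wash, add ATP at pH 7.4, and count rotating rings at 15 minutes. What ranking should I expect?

I'm raising a helpful input too, so I can't assume that yield will follow it upwards. Actin is my reducing agent or bead mass, and filaments stuck in streams would be my lost product. Crowding apparently preserves the alignment left by perfusion, so ranking the chambers by collision frequency could get the order backwards.

In the standard assay, rings do best around 15 filaments/µm², near the transition to collective gliding, maturing in ten minutes. Denser surfaces, even unsaturated ones, give fewer and need twenty to forty. I therefore suspect 15 will win, though yeast actin may shift the optimum. I'll start that chamber from 2.4 µM actin, add another at 8 filaments/µm², and recount at 40 minutes to distinguish delay from absence.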